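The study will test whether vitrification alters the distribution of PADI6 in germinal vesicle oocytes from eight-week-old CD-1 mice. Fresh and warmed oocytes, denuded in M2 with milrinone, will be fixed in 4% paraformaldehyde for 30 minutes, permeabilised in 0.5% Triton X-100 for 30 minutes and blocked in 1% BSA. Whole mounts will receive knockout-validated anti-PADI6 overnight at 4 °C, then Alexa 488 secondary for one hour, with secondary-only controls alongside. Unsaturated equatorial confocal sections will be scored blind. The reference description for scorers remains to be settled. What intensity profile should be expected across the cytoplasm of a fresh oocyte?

The reference description must reflect both where PADI6 lies and how faithfully staining reports it. PADI6 is a major component of the cytoplasmic lattices, which extend throughout the oocyte, so the protein should be broadly distributed outside the germinal vesicle. Fluorescence will match that distribution only if the protein is retained, both antibodies reach it, and light is collected comparably across the section.

Extraction is unlikely to create a strong gradient, since lattice-bound protein should be well retained after 30 minutes in paraformaldehyde. Optical losses may dim the centre somewhat, but mouse oocytes are fairly transparent, and unsaturated acquisition excludes detector clipping. Knockout validation and secondary-only controls address spurious signal, although neither shows that all the genuine antigen has been labelled.

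Antibody access is the more serious issue. The cell is roughly 75 micrometres across and contains an exceptionally high concentration of immobilised PADI6. Incoming antibody is captured by the first sites it meets and advances only as those fill. Triton opens membranes without reducing this binding capacity, so even overnight incubation may leave the core short of primary. The secondary then has just one hour to cross a dense shell of its own target. Brightness would consequently track antibody supply, producing a rim from uniformly distributed protein, although findings on such a false rim vary from one laboratory to another. This matters for the comparison, because vitrification could change permeability or lattice packing and so mimic redistribution.

Scorers should therefore expect a bright peripheral band fading into a dimmer interior in fresh whole mounts, described as a probable penetration artefact and never as evidence of cortical localisation. That profile is likely rather than certain, as its steepness depends on antibody concentration and affinity. One addition is warranted: fresh and warmed oocytes should also be physically sectioned and stained on the cut face, where centre and cortex are equally exposed. Fresh sections should show broadly even cytoplasmic signal, and any claim of redistribution should rest on that preparation.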